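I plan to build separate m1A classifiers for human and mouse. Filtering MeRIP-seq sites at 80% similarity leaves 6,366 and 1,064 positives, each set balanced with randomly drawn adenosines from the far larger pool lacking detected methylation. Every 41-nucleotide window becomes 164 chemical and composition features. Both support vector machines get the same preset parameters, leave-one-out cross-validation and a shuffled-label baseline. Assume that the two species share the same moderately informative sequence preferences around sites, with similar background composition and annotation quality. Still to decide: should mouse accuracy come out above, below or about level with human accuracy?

With equally informative sequence preferences, the main difference is training size. Human has 12,732 examples, about 78 per feature, whereas mouse has 2,128, about 13 per feature. Leave-one-out validation preserves that sixfold difference.

Both classifiers could come out level if learning had already saturated, but a moderate signal among 164 features is unlikely to be fully learned from the mouse set. As a rough illustration, a linear classifier with a best possible accuracy of 70% would reach about 69.5% at the human sample size and 68% at the mouse size. The exact gap depends on the kernel and preset parameters.

An unusually easy or difficult draw of negatives could also shift the result. However, averaging over 1,064 random negatives gives a standard error of roughly 1.4 percentage points in specificity, or 0.7 in accuracy, against 0.3 in human accuracy. This could blur a small gap, but it favours neither species and would seldom reverse a two-point difference.

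Mouse accuracy should therefore come out modestly below human accuracy, probably by roughly one to a few points, with both above their shuffled baselines. That gap would reflect less training data and would not imply weaker sequence preferences in mouse.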